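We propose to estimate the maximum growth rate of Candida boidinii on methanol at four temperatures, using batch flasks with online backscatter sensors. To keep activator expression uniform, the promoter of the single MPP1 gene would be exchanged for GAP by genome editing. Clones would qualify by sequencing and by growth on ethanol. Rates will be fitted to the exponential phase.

The host must change before rates can be fitted. One GAP-driven MPP1 copy can pass the ethanol check, yet supplies too little activator for any growth on methanol, and three copies permit only slow growth. Whether that slowness reflects formaldehyde toxicity or scarce enzymes, it would understate the maximum rate.

Any GAP derivatives will be analysed separately, using three clones of confirmed copy number grown beside the parent for several days on our working methanol concentration alone. The temperature comparison will use the parent, with one MPP1 copy under its native promoter.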